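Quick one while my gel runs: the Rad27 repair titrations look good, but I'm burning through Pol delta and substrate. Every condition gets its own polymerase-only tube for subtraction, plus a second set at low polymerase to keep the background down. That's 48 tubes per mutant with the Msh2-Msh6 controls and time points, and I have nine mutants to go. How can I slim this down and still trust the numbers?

Drop the low-polymerase set and replace the polymerase-only tubes with shared blanks containing Msh2-Msh6 but no Rad27. That should take you from 48 to about 12 per mutant plus a few common controls. Msh2-Msh6 suppresses Pol delta strand displacement through its interaction with PCNA, so subtracting polymerase-only signal can make weak mutants look dead. Rad27 repair relies on displacement to make flaps, so cutting polymerase tends to cut your real signal too.

The background doesn't depend on which Rad27 mutant you were going to add. Make one master mix and run duplicate no-Rad27 tubes per time point for the whole day, with matching storage buffer. They should be nearly blank at normal Pol delta if Msh2-Msh6 slightly exceeds PCNA trimer, so titrate once around 1.3 to 1. Give any minus-Msh2-Msh6 reactions their own shared blank.

Then use your existing titrations to pick one time in the linear range and three Rad27 concentrations. Add one minus-Msh2-Msh6 tube per mutant at the top concentration, and you're down to four each. All nine mutants, wild type and four blanks come to 44 tubes. Do that on three separate days, with wild type on every gel.

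Before committing, reanalyze a finished mutant using only those points and an averaged blank containing Msh2-Msh6. If the reduced set agrees with the full titration against that same blank, go ahead, and save full time courses for mutants that are borderline or near background, sampling from a single tube. You can also halve the reaction volume if you stain with SYBR Gold, as long as the faintest band remains measurable.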